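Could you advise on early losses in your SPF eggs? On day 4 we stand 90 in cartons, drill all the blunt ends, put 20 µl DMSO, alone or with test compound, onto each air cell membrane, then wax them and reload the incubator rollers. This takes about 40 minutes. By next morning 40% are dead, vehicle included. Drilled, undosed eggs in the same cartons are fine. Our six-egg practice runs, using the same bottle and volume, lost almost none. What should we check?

My best bet is the time the eggs spend upright after dosing. On day 4 the embryo floats to the top, so in a carton it lies just beneath the air cell, where it probably meets concentrated DMSO. Even a few minutes may matter. Your practice eggs would have been back on their sides quickly, whereas these wait much longer. The healthy drilled controls argue against egg quality, drilling or cooling alone.

Drill first, then dose, wax and lay each egg on its side within seconds, before touching the next. Return them to the rollers in sixes, still horizontal. This also limits chilling, which could make the solvent harder to tolerate. Interleave treatments so that handling differences don't look like compound toxicity.

The next suspect is the amount, as 20 µl of neat DMSO leaves little margin at this age. Use 5 to 10 µl of a stronger stock if solubility allows. Also check that the tip isn't piercing the membrane when you work quickly, and that the wax is only just molten.

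The size of the upright effect is uncertain, so give 20 µl DMSO to two groups of 12, laying one down immediately and holding the other upright for 40 minutes. Keep both out equally long and candle next morning. Deaths mainly in the upright group would be good evidence. If your records show that the earliest dosed eggs died most, that supports it too.

If both groups do badly, try 5 µl from a fresh bottle, or switch to corn oil if your compound dissolves in it.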